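A mosquito gut full of malaria parasites can stain just like an uninfected control. I've been reading that paraformaldehyde probably distorts the site that one antibody needs, and that it takes known infected material, stained unfixed, to expose the failure.

Then there are histidine-tagged fusion proteins that are perfectly soluble but escape nickel columns, possibly because their tags are tucked away. In both cases a routine check looks fine while the recognition site seems to be unavailable.

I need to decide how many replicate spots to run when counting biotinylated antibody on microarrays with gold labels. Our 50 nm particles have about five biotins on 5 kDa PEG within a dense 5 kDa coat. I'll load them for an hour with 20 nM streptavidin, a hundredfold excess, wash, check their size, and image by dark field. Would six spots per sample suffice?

Any replicate calculation assumes that sites embedded in a coating have been recognised, and inaccessible sites lower every replicate together. My biotin is the counterpart of the tucked-away tag, and normal particle size tells me as little as solubility does. I'd undercount antibody, however many spots I averaged. There's no fixative to omit here, and detergent won't shorten grafted chains, so the coat needs redesigning.

PEG as long as the tether probably buries biotin, cutting association to the order of 10²–10³ M⁻¹s⁻¹. Most of my labels would carry nothing. I'll switch to a 3 kDa coat with the same tethers and load at 200 nM. My known positive will be a portion saturated at 2 µM. When their initial capture rates on biotinylated glass are close, at equal particle concentrations, I'll run a pilot array with those labels and set the replicate number from its scatter.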